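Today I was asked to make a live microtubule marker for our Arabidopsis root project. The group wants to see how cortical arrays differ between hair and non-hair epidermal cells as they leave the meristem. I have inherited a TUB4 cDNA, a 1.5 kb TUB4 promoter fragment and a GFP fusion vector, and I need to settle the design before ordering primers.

If I simply join these pieces, I should expect filaments in shoots and a cytosolic glow in roots. More lines probably won't help, and 35S would compromise the seedlings. I need to alter the tubulin so that it incorporates. I'll order primers that convert Thr166 to alanine, counting from TUB4's first methionine, and build GFP-TUB4(T166A) behind the native promoter. I'll choose lines by looking for distinct filaments in both root cell types. Growth is reportedly normal, but that claim is qualitative, so I'll measure my roots beside untransformed ones.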